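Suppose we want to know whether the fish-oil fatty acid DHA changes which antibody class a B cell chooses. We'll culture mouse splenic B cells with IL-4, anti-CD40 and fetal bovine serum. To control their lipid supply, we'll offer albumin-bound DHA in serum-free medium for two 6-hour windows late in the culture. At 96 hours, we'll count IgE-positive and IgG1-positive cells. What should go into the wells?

Think about what leaves with the serum. Along with lipids, you remove glucocorticoid activity, and those two windows alone will depress IgE switching while IgG1 scarcely changes. Compare with cells left in serum, and you might announce that fish oil steers cells away from IgE.

Since we already accept protein here, we add 2% B-27 to each window. It contains corticosterone and keeps IgE switching fully supported. A protein-free design would take 100 ng/mL corticosterone or dexamethasone instead. So we give DHA wells and carrier-only wells identical windows, both with B-27.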